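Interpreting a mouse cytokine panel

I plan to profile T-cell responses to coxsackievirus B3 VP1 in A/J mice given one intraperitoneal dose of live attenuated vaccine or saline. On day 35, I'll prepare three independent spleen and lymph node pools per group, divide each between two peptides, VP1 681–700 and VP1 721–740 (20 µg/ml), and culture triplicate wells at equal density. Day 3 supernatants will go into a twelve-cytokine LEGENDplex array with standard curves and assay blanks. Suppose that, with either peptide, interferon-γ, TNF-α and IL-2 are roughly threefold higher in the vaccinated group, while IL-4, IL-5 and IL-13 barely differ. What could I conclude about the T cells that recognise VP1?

A day 3 supernatant contains everything the mixed culture released, whether or not peptide provoked it. Here every culture receives a VP1 peptide. Saline mice control for vaccination, and assay blanks control for the reagents, but neither shows what vaccinated cells secrete unprompted.

That gap matters after a live vaccine. Acute inflammation should have subsided by day 35, but activated T cells of other specificities, altered innate cells or residual viral antigen could remain. Only a threefold rise in a low baseline, accumulated over three days, would be needed to explain the entire result, which is quite plausible. Such background would also favour interferon-γ, TNF-α and IL-2. Agreement between the peptides does not help, because peptide-independent secretion predicts exactly that.

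The supported conclusion is that cultures from vaccinated mice release more Th1-type cytokines, with little change in Th2 cytokines. A Th1 bias in VP1-specific T cells is plausible, but these data cannot assign the secretion to them. Each pool needs medium-only and irrelevant-peptide wells. An increase with VP1 peptides above those baselines, larger in vaccinated mice, would support a VP1-specific Th1-type response, whereas equal elevation in the control wells would indicate a general effect of vaccination.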